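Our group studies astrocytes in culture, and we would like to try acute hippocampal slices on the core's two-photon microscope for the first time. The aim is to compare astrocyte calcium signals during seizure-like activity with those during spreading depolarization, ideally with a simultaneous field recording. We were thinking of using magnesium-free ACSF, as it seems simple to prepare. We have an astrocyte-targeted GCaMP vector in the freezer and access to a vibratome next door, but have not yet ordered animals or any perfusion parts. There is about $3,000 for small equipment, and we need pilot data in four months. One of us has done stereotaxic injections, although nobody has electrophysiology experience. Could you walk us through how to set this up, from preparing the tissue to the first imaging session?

Magnesium-free ACSF with 5 mM potassium can give you both events. Choose mice and a chamber with flow above and below the slice, which probably improves oxygenation. Spontaneous spreading depolarization is much less common with flow above only, and rare in submerged rat slices.

Confirm animal approval and order mice now. Assuming your vector is a Cre-independent AAV, inject about 300 nL into CA3, where spreading depolarization usually starts, and allow three weeks. Meanwhile, practice on uninjected tissue with an electrophysiologist, checking event yield at your imaging age, since adults may differ from juveniles. Borrow a DC-capable amplifier, digitizer and two manipulators, reserving your budget for the chamber, slice anchor, gravity perfusion, carbogen regulator and used inline heater.

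Make ACSF with (mM) 124 NaCl, 3 KCl, 1.25 NaH2PO4, 26 NaHCO3, 10 glucose, 2 CaCl2 and 1.3 MgSO4, bubbled with carbogen. Cut 350 to 400 µm horizontal slices in ice-cold ACSF, keeping entorhinal cortex attached. Recover for 30 minutes at 34 °C, then an hour at room temperature.

On the microscope, perfuse at 5 to 7 mL/min and 32 °C. Place an ACSF-filled, 1 to 3 megohm pipette in CA3 and image nearby at 920 nm and 2 to 5 Hz, about 50 µm deep. Record baseline, then omit magnesium, raise potassium to 5 mM and record for a full hour. Both events begin with bursts, so identify spreading depolarization by its larger negative DC shift. If none appears, puff 1 M KCl last, using a syringe-driven pipette.

Record the frame trigger alongside the field signal, and keep detector gain modest, because spreading depolarization can saturate it.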